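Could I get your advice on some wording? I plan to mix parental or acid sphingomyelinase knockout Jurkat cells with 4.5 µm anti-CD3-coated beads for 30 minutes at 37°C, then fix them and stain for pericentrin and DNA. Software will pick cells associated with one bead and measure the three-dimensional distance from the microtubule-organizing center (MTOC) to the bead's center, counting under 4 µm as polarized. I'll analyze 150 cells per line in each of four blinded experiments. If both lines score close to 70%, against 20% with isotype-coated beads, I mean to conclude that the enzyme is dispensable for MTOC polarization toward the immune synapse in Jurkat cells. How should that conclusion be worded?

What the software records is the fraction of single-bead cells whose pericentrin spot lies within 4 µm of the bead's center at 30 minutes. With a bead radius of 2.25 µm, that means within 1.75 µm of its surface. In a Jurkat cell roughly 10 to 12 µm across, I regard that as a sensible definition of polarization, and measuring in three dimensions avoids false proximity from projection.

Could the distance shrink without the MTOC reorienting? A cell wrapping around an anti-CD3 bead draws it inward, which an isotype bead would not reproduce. Suppose the wrapping went all the way. The bead would then share the limited cytoplasm beside the nucleus with the MTOC. The scoring shell between 2.25 and 4 µm holds about 220 cubic micrometers, against roughly 500 to 900 for the whole cell, and much of it would now lie inside. Chance proximity could be far higher than with an external bead, so I could no longer treat 20% as the background. Neither stain would reveal this, and four blinded experiments would simply reproduce it.

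Geometry tells me that engulfment would matter, but cannot tell me whether it is common. That part rests only on limited experimental evidence: Jurkat cells tend to take up anti-CD3 beads readily. There is no dependable percentage, though labeling exposed beads before permeabilization would supply one for your conditions.

I would limit the conclusion to: "MTOC-to-bead proximity at 30 minutes was similar in parental and knockout Jurkat cells. These cells can engulf anti-CD3 beads, so proximity may reflect internalized beads." A claim about polarization toward the synapse should wait for an assay on a flat activating surface.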